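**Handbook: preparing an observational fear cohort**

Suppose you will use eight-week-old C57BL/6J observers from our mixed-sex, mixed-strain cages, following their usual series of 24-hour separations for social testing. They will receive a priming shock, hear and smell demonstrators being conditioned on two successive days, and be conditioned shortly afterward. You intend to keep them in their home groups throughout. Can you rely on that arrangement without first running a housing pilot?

Yes. These are the animals and procedures for which group housing is known to give more freezing than isolation.

1. Keep observers with their cagemates, for example four per cage, before habituation. Living alone from the day before habituation until testing reduces their freezing, however appealing it seems as a way to raise social motivation.
2. Return them to the group between sessions. Isolation may weaken the benefit of witnessing distress or may depress conditioning or freezing generally, and staying with cagemates is the right course under both explanations.
3. Limit separation to what procedures require. About 15 minutes alone before testing still leaves enhanced freezing, so a short wait in a holding cage is fine.
4. Score the first tone-only responses apart from those after shocks begin. The former are the cleaner measure of socially acquired fear, while the latter are where isolation mainly lowers freezing.
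5. Reserve a randomized housing comparison for projects that ask what isolation itself does. For this cohort, skip the pilot and proceed with group housing.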